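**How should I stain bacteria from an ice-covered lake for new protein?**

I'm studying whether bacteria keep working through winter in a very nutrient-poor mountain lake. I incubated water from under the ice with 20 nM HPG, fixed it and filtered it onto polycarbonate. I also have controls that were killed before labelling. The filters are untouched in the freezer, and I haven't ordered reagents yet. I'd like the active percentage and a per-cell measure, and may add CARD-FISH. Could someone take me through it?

**Best answer**

Order picolyl azide, and keep agarose off those filters until the dye is attached. Your cells will probably be dim. Standard azide can find only about half as many, however tempting it is to compensate by doubling dye or copper, and the customary early embedding roughly doubles background. Either can make a working community look asleep.

1. Cut wedges from samples and killed controls. Fixed cells don't appear to need enzymatic permeabilisation for clicking.
2. Put each wedge in 300 µl of freshly made copper click mixture with 5–10 µM Alexa Fluor 488 picolyl azide. Leave it for 30 minutes at room temperature, protected from light.
3. Rinse three times in about 20 ml of ultrapure water, then dry for 10 minutes at 37 °C.
4. If you add CARD-FISH, this is the moment to embed in 0.1% low-melting agarose, permeabilise and hybridise.
5. Unless the cells are already bright, place the wedge cell-side down on a slide thinly coated with 3% gelatine. Once it is dry, peel it off. The membrane has about triple the background of glass. Gelatine should recover most cells, whereas freeze transfer can lose half or more.
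6. Compare recovery with initial counts and examine the peeled membrane, since fragments can inflate totals by a tenth to a fifth.
7. Photograph at least 800 DAPI-stained cells per replicate at one exposure. Start near two seconds and check for saturation.
8. Accept only HPG signals that overlap DAPI, using a cutoff that leaves under 2% of killed cells positive. Divide positives by DAPI cells for the active fraction. Per-cell activity is mean grey value × signal area / incubation hours.

The support for this comes from few marine replicates, and the CARD-FISH combination isn't validated, so check cell and signal retention on spare lake wedges. If counts are very low, examine background and chemistry before concluding that the bacteria are dormant.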